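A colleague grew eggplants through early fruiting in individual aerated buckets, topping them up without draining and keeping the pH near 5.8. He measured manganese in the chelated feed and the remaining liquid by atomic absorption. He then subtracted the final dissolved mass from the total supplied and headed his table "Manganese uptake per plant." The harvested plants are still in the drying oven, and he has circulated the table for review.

The subtraction measures depletion, and the heading claims more than that supports. In closed culture, the portion of depleted manganese that cannot be found in the crop runs from zero to more than half. Fruiting plants in aerated solution can show large gaps, and neither chelated feed nor a pH of 5.8 rules one out.

He should use the plants in the oven. For each bucket, he needs to weigh and digest young leaves, mature leaves, stems, fruit and roots separately, then measure the digests on the same instrument. Uptake is the total of each part's dry mass multiplied by its tissue concentration.

He can then check recovery as (uptake + final dissolved mass) / total supplied. If other elements come to 90 to 110% while manganese is low, the shortfall should be listed as unaccounted for. Its cause is unconfirmed, and it should not be described as root retention.

Without those digests, the heading must read "Upper bound on manganese uptake." Halving the values would be unjustified because his buckets may have no gap at all.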